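Spike shape is used to pick out probable noradrenaline-producing neurons in recordings from the rat brainstem. The classic spike has a notch, but many likely members of the group lack one, so demanding it shrinks the sample and makes notches look universal.

Hearing researchers likewise count people whose brain activity follows a fluctuating tone. Checking only its main frequency overlooks those whose response appears only at a flanking one, perhaps because neural sources cancel. In each case, defining positives by their commonest appearance biases the census.

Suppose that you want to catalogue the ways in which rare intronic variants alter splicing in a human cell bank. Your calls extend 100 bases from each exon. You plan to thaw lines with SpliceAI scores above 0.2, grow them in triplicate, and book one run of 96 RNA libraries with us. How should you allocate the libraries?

Allocation comes after a score has already chosen your sample, and replicates cannot restore a category excluded at entry. Your notchless neurons are branchpoint variants, which can disrupt splicing while scoring modestly or zero. The reason is unknown, but the catalogue would understate their share and inflate that of ordinary splice-site changes.

No lower threshold will retrieve them all, so please draw up two more lists before thawing. For the first, run BPHunter to find overlaps with mapped branchpoints, require 3 out of 10, and put hits on an intron's sole branchpoint near the top. For the second, collect variants creating an acceptor dinucleotide between branchpoint and natural acceptor. Expect many negatives, reserve libraries for each list, and do not re-sort the combined sample sheet by SpliceAI.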